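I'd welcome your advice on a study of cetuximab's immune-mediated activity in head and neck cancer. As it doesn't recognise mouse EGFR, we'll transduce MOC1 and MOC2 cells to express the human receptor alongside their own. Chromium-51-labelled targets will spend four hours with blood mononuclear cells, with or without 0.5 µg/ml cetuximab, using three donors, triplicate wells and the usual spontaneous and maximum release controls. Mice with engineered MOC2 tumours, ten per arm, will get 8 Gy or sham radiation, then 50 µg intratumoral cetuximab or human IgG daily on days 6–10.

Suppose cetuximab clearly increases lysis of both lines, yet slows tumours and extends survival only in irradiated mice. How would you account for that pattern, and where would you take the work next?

The natural reading is that cetuximab marks these cells for antibody-dependent killing, mainly by NK cells in your chromium assay, but that poorly inflamed MOC2 tumours lack enough active effectors to exploit it. Radiation can recruit those cells, raise stress ligands and release antigen, allowing the antibody to make a difference.

Could cetuximab instead be harming or radiosensitising the cells directly? They would need to have become dependent on the introduced receptor. That is unlikely, because they grew without it and retain mouse EGFR, which cetuximab cannot block. The timing also argues against it. Blocking growth signals would hardly rupture membranes within four hours, and dosing on days 6–10 comes after most repair of radiation-induced DNA breaks, which takes hours to a day. Direct action is therefore a poor explanation for either result.

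I would next identify the effectors. Repeat the irradiated cetuximab and IgG arms with NK or CD8 depletion, and use an Fc-silent cetuximab to establish the role of Fc receptors, since mouse macrophages may contribute too. Profile tumours just before and after antibody dosing for NK activation, dendritic cells and CD8 infiltration. If T cells are involved and PD-L1 rises, adding PD-1 blockade would be a sensible extension.

The immune explanation holds as your working model: cetuximab makes the cells targetable, and radiation most likely supplies the immune environment that turns this into tumour control.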